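Anyone measuring tumors would assume that more readings bring you closer to the truth. In a mouse's cheek, though, a small tumor is buried in muscle, and calipers enclose both. Average ten readings and you have a more precise figure that is still too large.

Likewise, a chemist can collect excellent X-ray data on peptide aggregates in excess metal salt and still overcount the ions bound to each peptide, probably because accumulated salt is counted too. In both cases the measurement includes an uninvited contribution, and every repeat includes it again.

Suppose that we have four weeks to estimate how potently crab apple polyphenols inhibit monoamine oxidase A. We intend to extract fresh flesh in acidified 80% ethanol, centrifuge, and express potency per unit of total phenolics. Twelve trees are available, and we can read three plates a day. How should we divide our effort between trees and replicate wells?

Before allocating repeats, ask what we would be repeating. Total inhibition is our caliper span or metal count, and polyphenols are the tumor or bound ions. What might be the muscle or salt? Ordinary apple flesh extracted in acidified methanol leaves thaumatin-like protein in the supernatant, and that fraction inhibits the enzyme by itself. With a different fruit and solvent we can only suspect the same, but we risk spending a month precisely overcrediting polyphenols.

So give the first days to a reducing 15% gel, loading extract from 20–35 mg of flesh and looking for Coomassie bands, especially near 33 kDa. If protein is there, schedule non-denaturing gel filtration for every extract. A 120 mL column at 1 mL/min needs about three hours or more, since polyphenols emerge late. Let column time set the number of trees, and spend the wells on each tree's crude extract, protein fraction and band-free polyphenol pools.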